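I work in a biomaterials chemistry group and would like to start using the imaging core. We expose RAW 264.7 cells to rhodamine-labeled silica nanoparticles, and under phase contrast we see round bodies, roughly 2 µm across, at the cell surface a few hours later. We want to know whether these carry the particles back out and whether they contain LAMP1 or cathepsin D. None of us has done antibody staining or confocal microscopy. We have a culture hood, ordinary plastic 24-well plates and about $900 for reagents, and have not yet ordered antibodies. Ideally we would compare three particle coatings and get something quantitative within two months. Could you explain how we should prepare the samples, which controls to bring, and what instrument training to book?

Start with a one-coating pilot, because these bodies may be fragile and lost during staining.

1. Book confocal training now, covering z-stacks, sequential scanning and live imaging.
2. Buy #1.5 coverslips, fixative, SDS, Triton X-100, saponin, BSA, rat anti-LAMP1 (clone 1D4B), rabbit anti-cathepsin D validated for mouse immunofluorescence, and cross-adsorbed anti-rat 488 and anti-rabbit 647. Small sizes or borrowed secondaries will stretch your $900.
3. Seed about 50,000 cells per well on sterile coverslips in your plates, and expose the next day.
4. Fix in 4% paraformaldehyde for 45 minutes at 37 °C in a fume hood. Wash gently with PBS.
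5. Permeabilize with 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature, then wash once, gently. Stronger mixtures can detach or dissolve vesicles. This may not expose your lysosomal targets, so also pilot 0.05% saponin instead, kept throughout staining.
6. Block for 30 minutes in PBS with 1% BSA. In that buffer, apply primaries (about 1:200), then secondaries (1:500), for an hour each, washing gently three times after each. Add DAPI and use non-hardening mountant.
7. Bring untreated, unstained, secondary-only, single-color and cell-free particle controls, plus unpermeabilized cells to reveal losses. Cells given particle-free supernatant test for leached dye.

Pilot for three weeks, then compare coatings in three independent experiments, scoring about 50 cells per condition at fixed settings. Count bodies per cell and the fraction carrying each label. Even gentle staining may remove roughly half, so compare phase contrast counts before and after, and treat stained counts as lower bounds.

Fixed images cannot distinguish exit from entry, so also film washed, particle-loaded cells in glass-bottom dishes. Live imaging with LysoTracker is your fallback if staining destroys the bodies.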